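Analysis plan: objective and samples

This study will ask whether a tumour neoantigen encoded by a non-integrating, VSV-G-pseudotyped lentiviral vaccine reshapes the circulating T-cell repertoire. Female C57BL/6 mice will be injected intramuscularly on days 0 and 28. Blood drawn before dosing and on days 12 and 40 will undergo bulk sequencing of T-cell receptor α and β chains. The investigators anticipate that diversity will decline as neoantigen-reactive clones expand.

The reference for every antigen claim will be a concurrent empty-vector arm with the same production process, dose, route and schedule. Change from baseline is insufficient, since the vector alone produces an approximately tenfold loss of diversity after priming.

Libraries will receive equal RNA input and be downsampled to one depth. The primary endpoint will be the summed frequency of clonotypes above 1% on day 12. We anticipate a share about fourfold greater in the vaccine arm, and will estimate the difference and its confidence interval with the mouse as the unit.

Secondary analyses will test each β-chain V and J segment, correcting for multiple comparisons and seeking biases that recur solely in vaccinated animals. Global clustering and α-chain usage will be descriptive.

Diversity will be calculated from clonotype frequencies p as D = exp(−Σ p ln p), and compared between arms as log10(D_after/D_before). Neither similar declines nor the absence of further decline on day 40 will count as vaccine failure. Only differences from the empty-vector arm will be assigned to the neoantigen.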